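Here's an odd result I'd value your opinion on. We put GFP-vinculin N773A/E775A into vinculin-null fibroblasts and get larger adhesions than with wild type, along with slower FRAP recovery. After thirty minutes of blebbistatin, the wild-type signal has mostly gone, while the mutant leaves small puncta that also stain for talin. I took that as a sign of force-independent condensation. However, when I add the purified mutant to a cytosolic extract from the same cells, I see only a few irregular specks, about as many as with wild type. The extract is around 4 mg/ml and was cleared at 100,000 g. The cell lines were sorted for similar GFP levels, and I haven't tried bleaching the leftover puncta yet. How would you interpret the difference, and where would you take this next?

My best bet is that the mutant stabilises existing talin complexes, which would explain all three cell observations without requiring condensation. The extract doesn't rule condensation out, though, because it is diluted tens of times relative to cytoplasm and lacks the membranes that concentrate and activate talin. Also, N773A/E775A weakens only one of vinculin's two head–tail contacts, so it may be too closed to condense inactive talin in your extract.

- Bleach the leftover puncta first. Little recovery suggests stable remnants, while exchange plus fusion favours condensates.
- Plate cells with blebbistatin already present. New puncta would show assembly without myosin tension, rather than slow disassembly.
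- Add 1 to 5 µM purified talin to the extract, with and without PIP2 liposomes, comparing mutant and wild type. Rescue would identify what was missing.

If the extract stays negative, test purified vinculin and talin-2 at low salt with 0.25% methylcellulose. Include your mutant with K944Q/R945Q/K1061Q added, since droplets there need both contacts disrupted, although cells may differ. Spin the proteins beforehand, since those specks are probably aggregates.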